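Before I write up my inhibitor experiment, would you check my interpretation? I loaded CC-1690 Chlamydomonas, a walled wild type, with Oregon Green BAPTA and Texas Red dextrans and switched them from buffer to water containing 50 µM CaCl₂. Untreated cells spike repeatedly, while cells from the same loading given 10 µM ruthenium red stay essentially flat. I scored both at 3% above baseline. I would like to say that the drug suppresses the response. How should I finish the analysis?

Your reading is sound. Flat traces after hypo-osmotic shock can mislead when the strain is wall-deficient, since those cells may never spike even without a drug. Yours have walls, and their untreated counterparts respond, so that concern does not apply. Proceed with the ordinary comparison. For each condition, divide responding cells by cells imaged, using the same time window and threshold, and report confidence intervals and the results from each independent preparation. You can then state that ruthenium red suppresses the Ca²⁺ spikes evoked by this shock.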